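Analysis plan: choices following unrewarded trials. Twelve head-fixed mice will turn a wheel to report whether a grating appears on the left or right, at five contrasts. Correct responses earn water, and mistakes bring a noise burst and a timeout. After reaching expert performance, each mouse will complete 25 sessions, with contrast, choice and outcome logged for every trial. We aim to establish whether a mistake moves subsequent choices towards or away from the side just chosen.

The primary analysis will be conditioned on engagement. Disengaged mice hold to one side and supply a disproportionate share of errors, so pooling can make switching look like repetition.

For each mouse, we will fit hidden Markov models with a logistic choice rule per state (GLM-HMMs), using stimulus and bias inputs and multiple initialisations. Held-out session likelihood will decide among one to four states. States with steep psychometric curves and few easy errors will count as engaged. Assignment will require posterior probability above 0.8, with other thresholds checked.

We will then fit logit P(right) = session bias + contrast terms + Σ(a_k·win_k + b_k·err_k) over seven lags from the original session sequence. The predictors code rewarded and unrewarded choices respectively (right +1, left −1, otherwise zero). Negative b_k indicates switching. Engaged, disengaged and pooled weights will be reported with error counts and intervals across mice.

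Positive error weights that barely decay, or repetition rising over consecutive errors, will flag contamination before and after splitting. Since splitting could itself create switching, simulated state-switching mice without history effects will undergo the identical procedure as a null.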